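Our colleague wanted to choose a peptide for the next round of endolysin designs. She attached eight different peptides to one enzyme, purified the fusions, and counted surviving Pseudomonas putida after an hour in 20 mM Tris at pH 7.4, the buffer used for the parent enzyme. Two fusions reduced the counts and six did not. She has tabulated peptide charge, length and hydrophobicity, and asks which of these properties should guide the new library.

Design rules drawn now might merely describe tolerance of that buffer. The six negatives could kill in HEPES or more alkaline Tris, whatever the parent prefers. Retest all eight in both buffers at 20 mM, each adjusted to pH 7.4 and 8.0 at 37°C. Plate neutralized samples after 0, 1, 3, 6 and 12 hours, and score log10(control CFU/treated CFU) wherever the matched storage-buffer control survives. Confirm newly found killing in three independent cultures. Only then relate peptide properties to activity, comparing fusions under identical conditions relevant to their intended use.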